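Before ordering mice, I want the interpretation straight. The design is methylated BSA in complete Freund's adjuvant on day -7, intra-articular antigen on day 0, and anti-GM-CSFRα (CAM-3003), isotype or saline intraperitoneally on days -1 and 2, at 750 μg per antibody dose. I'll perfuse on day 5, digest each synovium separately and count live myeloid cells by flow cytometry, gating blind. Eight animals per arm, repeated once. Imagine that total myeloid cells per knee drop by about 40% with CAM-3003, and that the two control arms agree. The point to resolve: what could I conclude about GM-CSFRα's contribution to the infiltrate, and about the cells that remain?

If I ended up wrong despite matching controls, the unseen step might be delivery, since neither control shows receptor occupancy in the knee. Poor coverage would make me underestimate the receptor's role. But 750 μg is roughly 30 to 40 mg/kg, IgG absorbs well from the peritoneum and persists for days, and inflamed synovium is leaky. With a second dose on day 2, exposure would have to fall far below expectation to explain the remaining 60%. That seems unlikely.

I could more easily go wrong by treating the remaining cells as unaffected. My count includes resident macrophages, and blockade can change activation without removing a cell. That limits the interpretation but leaves the reduction intact.

I would conclude that GM-CSFRα signalling is needed for about 40% of day 5 synovial myeloid numbers under this regimen, through recruitment, survival or retention, possibly including systemic effects. Dosing after priming points to the effector phase. The remainder most likely persists through other signals, such as CSF-1, G-CSF and chemokines, but may be functionally altered. I'd order the mice, adding naive knees for the resident baseline and Ly6G, Ly6C, CD64 and MHC II to see which populations remain and in what state.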